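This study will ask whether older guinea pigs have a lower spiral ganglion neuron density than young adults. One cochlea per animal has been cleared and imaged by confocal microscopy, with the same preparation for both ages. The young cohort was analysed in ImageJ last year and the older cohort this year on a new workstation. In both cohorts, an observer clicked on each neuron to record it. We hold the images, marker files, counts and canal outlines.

**Treatment of the counts.** The recorded counts will enter the analysis without rescaling. A change of workstation can matter when neurons are detected automatically with the ITCN plug-in, because two versions exist. The one on the official ImageJ website reportedly runs at a fixed threshold of 0.0 and overcounts by more than half, whereas the UC Santa Barbara version can be set to 0.1. Here a person identified every neuron, so no detection threshold was involved. The conversion factor of 0.63 does not apply.

**Procedure.**

1. We will use about five mid-modiolar sections per region and confirm that the outlines of Rosenthal's canal follow the same anatomical rules in both cohorts.
2. We will verify each image's scale against its acquisition record and export the outlined areas in µm².
3. A second observer, blind to age and to the original counts, will recount a subset of identical areas from every turn. This routine check will show whether counting criteria were consistent between years.
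4. Each section's density will be calculated as 10,000 × count / area in µm², giving neurons per 10,000 µm².
5. Densities will be averaged within regions and then across regions to give one value per animal.

**Comparison.** The primary outcome will be the difference in mean density between age groups, with a 95% confidence interval calculated by Welch's method. The animal will be the unit of analysis, since treating sections as independent would overstate precision. Basal, middle and apical differences will be secondary outcomes.

**Reporting.** We will show each animal's value and describe the agreement between observers. The methods will state that all counts were manual and uncorrected, so that readers can judge how they compare with automated counts from elsewhere.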